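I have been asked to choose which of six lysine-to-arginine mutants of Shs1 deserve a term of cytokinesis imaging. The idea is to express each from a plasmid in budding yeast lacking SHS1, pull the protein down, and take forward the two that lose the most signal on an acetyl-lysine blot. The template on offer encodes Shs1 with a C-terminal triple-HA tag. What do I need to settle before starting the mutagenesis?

My shortlist depends on seeing a drop from the wild-type signal, and this template would throw away much of that signal before I changed a single lysine. Triple-HA on the end of Shs1 greatly weakens its acetyl-lysine band, as GFP does. I could spend the term imaging mutants chosen from differences in background. The HA version also runs with Cdc3, so I could not measure its amount by silver stain.

Removing the tag brings plasmid-borne Shs1 back to the signal of the untagged genomic protein, so that is my first cloning step. I will make all six mutants from the tag-free plasmid and put them into a Cdc11-GFP strain lacking SHS1. The wild-type plasmid will set the baseline, and empty vector will show which band is Shs1.

After capturing the complexes through Cdc11-GFP, I will divide each Shs1 blot signal by its silver-stained amount, so that poor recovery cannot pass for lost acetylation. The two untagged mutants whose ratios fall furthest below wild type will go to the microscope.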